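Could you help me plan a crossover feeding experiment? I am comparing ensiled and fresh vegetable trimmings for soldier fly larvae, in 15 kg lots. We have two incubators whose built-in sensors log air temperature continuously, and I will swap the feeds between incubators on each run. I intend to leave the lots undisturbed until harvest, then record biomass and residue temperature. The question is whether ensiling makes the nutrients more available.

Bury a logging probe in the middle of every lot from day zero. Wet feeds generate their own heat at different times, so that difference follows the feed through every swap. Air sensors and harvest readings can both miss a temporary gap of 20 °C.

Compare the full curves for peak height, timing and duration before interpreting biomass. If they stay together, temperature is an unlikely explanation. Otherwise, report the joint effect of ensiling and the resulting conditions, then repeat both feeds with and without cooling to see whether the gap shrinks.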